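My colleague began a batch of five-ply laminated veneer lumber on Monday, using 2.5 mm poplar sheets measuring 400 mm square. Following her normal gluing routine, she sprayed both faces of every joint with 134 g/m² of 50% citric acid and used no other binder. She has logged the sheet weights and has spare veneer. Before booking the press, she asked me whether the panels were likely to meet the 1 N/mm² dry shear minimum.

I would change the layup before pressing. Her routine suits many glues, but two equally acid-coated poplar faces are liable to come apart badly. Every joint should have acid on one side and untreated wood on the other.

Using the spare veneer, she should spray only the upper faces of four sheets. Each covers 0.16 m² and needs about 21.4 g of solution. She should mark those faces, protect the undersides from overspray and dry the sheets at 60 °C for six hours. They are then stacked with marks upward and grain parallel, under a fifth, unsprayed sheet.

With the platens at 180 °C, she should hold 1.5 MPa for five minutes and 3.0 MPa for ten, then ease through 1.5 and 0.5 MPa for two and a half minutes apiece. Inspecting sawn edges and testing dry shear will answer her question.

The case against double coating is only qualitative, and the extra acid could matter as much as its position. She can check by making otherwise identical replicate panels with the full dose on one face, half on each and the full dose on each.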